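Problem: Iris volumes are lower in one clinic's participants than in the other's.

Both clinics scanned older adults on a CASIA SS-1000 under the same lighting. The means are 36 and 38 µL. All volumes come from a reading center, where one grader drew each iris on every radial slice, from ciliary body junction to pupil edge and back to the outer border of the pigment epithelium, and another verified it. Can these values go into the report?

Yes, report them as they stand. Iris volume tends to read about 7-10% low when software draws the boundaries, because it drops the dim root and the pupil margin even on good scans. Your volumes come from verified hand tracings that already include both regions, so that source of error is absent. Adding the 3-3.5 µL allowance used for automatic readings would count the same tissue twice. Give each clinic's mean and standard deviation, and calculate a confidence interval for the difference as you normally would.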